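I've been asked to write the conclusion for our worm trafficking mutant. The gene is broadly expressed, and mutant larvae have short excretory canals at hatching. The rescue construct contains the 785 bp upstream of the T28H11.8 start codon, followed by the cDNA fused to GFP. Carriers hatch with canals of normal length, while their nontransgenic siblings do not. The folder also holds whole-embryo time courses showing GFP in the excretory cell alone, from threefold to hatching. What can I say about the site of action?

Anyone's first move would be to take the rescue as evidence that the gene works within the excretory cell. Before doing the same, I should ask whether another tissue could have received the protein while the canals were growing.

That would be a real possibility with pgp-12 or glt-3. Both are called excretory-specific, yet their reporters also label other embryonic tissues, so rescue at hatching would only be consistent with autonomy. I would then want a cleaner driver or cell-specific depletion.

This construct already uses the cleaner driver, T28H11.8, and the time courses cover the period when it could be rescuing. Its late onset would have complicated a negative result, but the rescue worked. There is also no ZF1 tag here, so early degradation by endogenous ZIF-1 is irrelevant, and I have no reason to cross in zif-1(gk117).

The ordinary reading stands. I'll plot canal lengths for carriers and siblings, put the embryo images beside them, and write: "Expression in the excretory cell is sufficient to restore canal outgrowth, supporting a cell-autonomous role."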